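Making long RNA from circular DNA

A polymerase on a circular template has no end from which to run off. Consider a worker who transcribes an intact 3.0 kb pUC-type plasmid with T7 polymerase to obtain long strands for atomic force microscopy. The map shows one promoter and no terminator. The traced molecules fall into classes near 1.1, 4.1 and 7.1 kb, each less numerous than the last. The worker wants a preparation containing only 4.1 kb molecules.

Lengths separated by one plasmid circumference indicate a stop encountered on every lap. The pUC replication origin can provide one, releasing roughly half of the arriving T7 polymerases. Products then have lengths d + kP, where d is the distance to the stop, P is the plasmid length, and k counts completed laps. With termination fraction p, each class contains about 1 − p times as many molecules as the preceding one.

Here d is 1.1 kb, and the map should be checked to see whether that position falls within the origin. The exact stopping site is uncertain, and other origins, orientations or conditions need their own tests.

Simply linearizing this plasmid cannot give 4.1 kb, and any run-off crossing the origin would still be accompanied by short RNA. Instead, insert enough DNA to place the origin's near edge beyond 4.1 kb, then cut at the desired length. Confirm that one T7 promoter remains, and examine a small, DNase-treated reaction on a denaturing gel. If redesign is impossible, gel-purify the 4.1 kb class, which holds only about a quarter of the molecules.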